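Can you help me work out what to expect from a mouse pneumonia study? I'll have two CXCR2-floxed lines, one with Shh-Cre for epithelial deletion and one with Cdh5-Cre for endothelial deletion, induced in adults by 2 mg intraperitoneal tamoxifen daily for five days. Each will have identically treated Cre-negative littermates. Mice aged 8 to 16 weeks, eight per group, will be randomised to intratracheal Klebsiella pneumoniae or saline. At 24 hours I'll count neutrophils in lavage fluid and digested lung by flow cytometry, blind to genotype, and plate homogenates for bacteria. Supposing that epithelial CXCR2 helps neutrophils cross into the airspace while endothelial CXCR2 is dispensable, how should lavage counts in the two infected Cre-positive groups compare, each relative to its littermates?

On your supposition, infected epithelial knockouts should have fewer lavage neutrophils than their Cre-negative littermates, while infected endothelial knockouts should have about the same number as theirs. Saline groups should have very few throughout.

The main thing that could undo this is deletion in the neutrophils themselves, which rely heavily on CXCR2. A constitutive Cdh5-Cre is active in the embryonic endothelium that gives rise to blood stem cells, so it also deletes in many leukocytes and could lower recruitment even if endothelial CXCR2 did nothing. Your deletion, however, is induced with tamoxifen in adults, which means the CreERT2 form acting long after those lineages have separated. Neutrophils should therefore keep their receptor, and Shh-Cre does not target them either. Any effect of tamoxifen itself is shared by the identically treated littermates.

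The straightforward prediction therefore holds. Expect a partial reduction in the epithelial line, since the receptor helps crossing without necessarily being essential. Neutrophils in the lavaged, digested lung may be maintained or increased as cells accumulate short of the airspace, lowering the ratio of lavage to tissue counts. Bacterial counts may be higher if the shortfall impairs clearance by 24 hours. Relative to their own littermates, lavage counts should be down in the epithelial knockouts and essentially unchanged in the endothelial knockouts.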